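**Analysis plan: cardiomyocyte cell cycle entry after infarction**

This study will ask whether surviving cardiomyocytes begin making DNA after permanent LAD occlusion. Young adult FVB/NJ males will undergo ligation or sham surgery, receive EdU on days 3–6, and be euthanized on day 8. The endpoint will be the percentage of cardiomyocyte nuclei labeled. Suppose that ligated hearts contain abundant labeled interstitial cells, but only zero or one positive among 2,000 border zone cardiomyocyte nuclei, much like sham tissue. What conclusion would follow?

EdU records only the DNA synthesized shortly after each injection, and in this model cardiomyocyte labeling does not peak until about days 12–15. Four doses at that time mark approximately 0.5% of border zone and 2% of infarct zone cardiomyocyte nuclei. First-week dosing marks around a tenth of that or less, so zero or one in 2,000 is expected even from normally responding hearts.

The supposed result would therefore indicate little synthesis on days 3–6 and leave the study's question unanswered. Interstitial labeling would confirm only that delivery and staining worked.

The design is amended accordingly. Ligated and sham animals will receive 200 µg intraperitoneal EdU once daily on days 12–15, with euthanasia on day 17. A blinded reader will identify cardiomyocyte nuclei by Tnnt2 intronic RNAscope. For each heart, labeled cardiomyocyte nuclei will be divided by all cardiomyocyte nuclei scored, separately for border and infarct zones, with matching ventricular regions used in shams.

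The outcome will be reported as DNA synthesis, and the primary conclusion will rest on the day 17 hearts.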